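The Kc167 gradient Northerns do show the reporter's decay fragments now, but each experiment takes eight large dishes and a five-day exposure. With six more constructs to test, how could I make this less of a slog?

I'd pool each gradient into three or four samples, such as free RNP and subunits, 80S, light polysomes and heavy polysomes. Fragments now spread over several lanes will be concentrated into one, and several constructs will fit on a blot. Precipitate each pool with glycogen and load all of it, keeping to roughly 20 to 30 µg per agarose lane. Try this on your working construct with two and four dishes to see how far you can scale down.

Next, improve detection. If you use DNA probes, switch to a 32P antisense riboprobe covering the region the fragments share, hybridized at about 68°C in a sensitive buffer such as ULTRAhyb. If you use film, move to a phosphor screen. With pooling, these changes could bring the exposure down to a night or two. For fragments below about 1 kb, a 4 to 5% urea polyacrylamide gel also sharpens discrete bands.

If the reporter is short-lived and its full-length band obscures the fragments, try 5 µg/mL actinomycin D for about one half-life, then add 100 µg/mL emetine for ten minutes to hold the ribosomes. Transcripts enter decay without being replaced, raising the proportion of fragments. This costs total signal, so compare it with emetine alone before scaling down.

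You can probably drop the dishes as well, because Kc167 cells grow well in suspension. One shaker flask per construct, harvested in log phase at around 3 to 5 million cells per mL, is much less handling, though check the polysome profile once. If you transfect transiently, stable pools take a few weeks to select but pay off for constructs you will repeat.

Finally, screen all six on a total RNA Northern first, alongside your current reporter, and run gradients only where ribosome association matters to the conclusion. If you only need to know whether fragments sediment with ribosomes, a sucrose cushion with an EDTA release control is quicker, though it won't separate monosomes from polysomes. Should signal remain limiting, and these are 5′ to 3′ intermediates, about four days of dsRNA against Pacman (XRN1) should enrich them, at the cost of perturbing decay.

Clarified lysates keep well snap-frozen at −80°C, so collect them as they're ready and fill the rotor in one run.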